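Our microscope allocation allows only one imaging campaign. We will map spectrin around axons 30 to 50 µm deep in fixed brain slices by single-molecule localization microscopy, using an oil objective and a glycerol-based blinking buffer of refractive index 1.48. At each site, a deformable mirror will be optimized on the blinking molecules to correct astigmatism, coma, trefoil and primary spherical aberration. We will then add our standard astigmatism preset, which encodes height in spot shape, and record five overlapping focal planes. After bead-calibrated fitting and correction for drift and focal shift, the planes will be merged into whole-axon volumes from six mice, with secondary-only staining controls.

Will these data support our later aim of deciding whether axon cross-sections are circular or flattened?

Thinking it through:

Circularity is a ratio of height to width, and the two are measured differently. Width comes from camera position, whereas height comes from spot shape through a calibration. A 20% error in that calibration could make a round axon look flattened, or a flattened one round, consistently in all six mice.

Simple focal shift is unlikely to do this. The ratio of 1.48 to about 1.52 for oil implies a scaling of only a few percent, and it is already corrected. Poorer axial precision is also tolerable. For a ring of 400 nm radius, a 50 nm scatter thickens the outline while barely moving its fitted centre line, although the thinnest axons will be less informative.

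Residual aberration is more serious. An index mismatch of 0.04 over 30 to 50 µm produces path differences of 1.2 to 2 µm, growing steeply for the most oblique rays. Refocusing and primary spherical correction remove most of this, but higher spherical orders and tissue irregularities remain, plausibly amounting to tens of nanometres. These change how spot width varies with height, so the standard preset may give weaker or distorted encoding at depth than it does on beads. Spots could still look sharp while their fitted heights are wrong. Merging five planes would not necessarily repair this, because an axon can lie largely within one plane's range, and secondary-only controls test only labelling.

The data should map spectrin well laterally, but as planned they carry a substantial risk of misreporting cross-sectional shape. The size and direction of the error are uncertain, and a single campaign leaves no chance to measure it afterwards. At each site, with the final mirror setting applied, record a short series of known focus steps through the blinking molecules and use it to calibrate height within the tissue. Raise the astigmatism before acquisition wherever spot shape changes too little across those steps.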